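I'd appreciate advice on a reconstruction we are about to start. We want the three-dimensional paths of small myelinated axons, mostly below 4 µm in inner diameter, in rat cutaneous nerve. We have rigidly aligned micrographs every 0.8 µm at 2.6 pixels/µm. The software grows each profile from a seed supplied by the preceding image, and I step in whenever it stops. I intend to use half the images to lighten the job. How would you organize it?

Keep the other half in. With these axons, halving the stack more than doubles the stops per image, so you would step in about a third more often overall. Keeping only one image in three raises the total by nearly half. Alternate sections can be worthwhile when photography is the biggest cost, but yours is done. Set aside time for roughly one intervention per axon every twenty images, and check the finished paths for silent switches and filled gaps between sheaths. Run the series at the full 0.8 µm sampling.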